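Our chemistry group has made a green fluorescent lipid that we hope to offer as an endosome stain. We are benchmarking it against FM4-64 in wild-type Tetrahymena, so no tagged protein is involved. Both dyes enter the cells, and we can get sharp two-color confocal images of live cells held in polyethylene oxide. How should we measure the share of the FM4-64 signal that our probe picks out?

First make sure your reference dye is showing the compartments you intend. The longer Tetrahymena stay mounted, especially in your polymer, the more cells contain FM4-64-rich structures resembling multivesicular phagosomes. If you score cells indiscriminately, a probe that enters these could look misleadingly good, while one that avoids them could look poor. The size of either error is unknown.

1. Observe a preliminary mount for phagosome-sized bodies packed with smaller vesicles, as distinct from regular food vacuoles or posterior groups of endosomes. Set a rejection criterion and a slide time limit.

2. Use fresh mounts, and focus through each cell viewing only FM4-64. Capture cells with few or none of the bodies, and tally those you refuse. This is the essential step.

3. Image both colors together in one plane and threshold them independently. Divide FM4-64 intensity inside both masks by FM4-64 intensity inside its own mask.

4. Check scores and rejections against slide age. Include cells without your lipid, in case it provokes the structures itself.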